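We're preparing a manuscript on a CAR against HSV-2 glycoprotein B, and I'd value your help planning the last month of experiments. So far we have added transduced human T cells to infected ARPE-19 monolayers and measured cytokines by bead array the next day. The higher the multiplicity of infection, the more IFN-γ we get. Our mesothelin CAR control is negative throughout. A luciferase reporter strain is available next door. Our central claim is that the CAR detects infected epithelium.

Your claim has a competing explanation. The monolayers release virions carrying glycoprotein B, in greater numbers at higher multiplicity, and those could activate the CAR themselves. The mesothelin control would be negative in both cases, and rinsing away the inoculum would leave new progeny unaccounted for. Give steps 1 and 4 priority.

1. Test virus without epithelium, since there is too little evidence to predict your CAR's behaviour. Combine 50,000 T cells with purified virions at 0.5–8 infectious units per cell, plus a zero-virus condition. Include your CAR, the mesothelin CAR and non-transduced cells, with anti-CD3/CD28 to verify function. Sample at 24 hours. Virus-driven secretion limited to your CAR indicates virion recognition.

2. Count supernatant genomes by qPCR at each multiplicity, and compare each coculture with a matching amount of virus alone. If the cytokines are similar, particles could be responsible. Present the values side by side without subtracting, because the stimuli may interact.

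3. Stain intact, unpermeabilised cells over the course of infection, and schedule cocultures for when surface glycoprotein B is plentiful.

4. Borrow the reporter strain to measure lysis. After six hours with T cells, divide luciferase in the medium by that in infected wells given no T cells. Look for a higher ratio than non-transduced cells produce. Also test virus-free ARPE-19 cells expressing glycoprotein B, to establish that antigen on a cell can trigger your CAR.

5. If you report reduced viral load, apply cell-free coculture medium to separate infected monolayers, with and without cytokine-neutralising antibodies. Cytokines can inhibit the virus without killing its host cell.

6. Run the mesothelin CAR against mesothelin-expressing targets at each multiplicity. Falling IFN-γ would suggest that infection suppresses the response. Virions might offset that for your antiviral CAR, but treat this as a hypothesis.

Keep your central claim if surface staining and specific lysis support it. If step 1 is positive or left undone, describe the bead-array results as responses to glycoprotein B on cells, on virions or on both.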